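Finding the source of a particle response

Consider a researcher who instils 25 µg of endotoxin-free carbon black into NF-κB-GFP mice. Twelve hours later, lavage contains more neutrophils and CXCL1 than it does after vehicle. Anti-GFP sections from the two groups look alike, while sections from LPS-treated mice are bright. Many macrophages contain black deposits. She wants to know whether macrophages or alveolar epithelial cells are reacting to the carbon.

She should purify both populations and let their transcripts decide. A mild sterile stimulus can inflame the lung without producing visible GFP in any cell type, so her sections exclude neither candidate. The LPS slides establish only that strong activation can be seen. Limited sensitivity is the probable cause, although this is unproven and other detection systems might do better.

Using at least four independent preparations per treatment, she should sort macrophages from lavage, removing neutrophils whose Tnf and Il1b could imitate a macrophage response. Type II cells come from dispase digests depleted of CD45-positive cells and fibroblasts, with purity checked by pro-surfactant protein C staining. Additional macrophage samples at 3 and 6 hours cover early activation.

She then runs qPCR for Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. ΔCt is the target Ct minus the mean Ct of Actb and Hprt. Subtracting the same population's time-matched vehicle ΔCt gives ΔΔCt, and induction is 2^(−ΔΔCt). Reproducible increases in several targets identify a responder even without GFP. Black deposits demonstrate only uptake.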